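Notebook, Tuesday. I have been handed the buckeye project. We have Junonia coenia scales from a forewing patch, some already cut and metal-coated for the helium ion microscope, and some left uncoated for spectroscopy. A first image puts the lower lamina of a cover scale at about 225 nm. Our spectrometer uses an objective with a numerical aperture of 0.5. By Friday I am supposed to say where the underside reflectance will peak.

What I have to predict is the instrument's reading, and the ideal film equation alone will probably put that too far into the blue. Real laminae tend to show peaks and troughs 40–80 nm redder than their sections imply. That outweighs the other adjustments I will make.

First I need a proper thickness. I will rock the stage until the face I see flips from upper to lower at the measuring point, which holds tilt to about 5°. I want at least twelve values from three cover scales, with ground scales in their own set.

Next comes the ideal spectrum, averaged over those values and the cone of light. Peaks obey λ = 2nd·cosθ/(m + ½). With index n = 1.56, thickness d = 225 nm, internal angle θ = 0 and order m = 1, I get 468 nm. Our objective trims about 2.5%, leaving 456 nm.

Then I add the 40–80 nm. **If the thickness holds, my answer for Friday is roughly 495–535 nm.** Anyone fitting thickness to that spectrum should get around 245–250 nm, or 20–25 nm above my section.

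Could I remove the discrepancy at its source instead? Residual tilt is worth only about 1 nm. Deducting the coating thins the film and pushes my calculation bluer still. An index near 1.75 would work numerically, but I cannot defend it for chitin. Nobody knows the cause, so I will label the adjustment empirical.

I am within its range of 90–260 nm thickness and 400–700 nm wavelength, but it comes largely from one setup, and experience elsewhere is mixed. I will collect matched sections and spectra from thin through thick laminae, fit a single wavelength offset, and try it on specimens kept aside. Scattered offsets or wrong shapes would need investigating, including a pigment check in index-matched oil. I will make no claim about the intact wing's color.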